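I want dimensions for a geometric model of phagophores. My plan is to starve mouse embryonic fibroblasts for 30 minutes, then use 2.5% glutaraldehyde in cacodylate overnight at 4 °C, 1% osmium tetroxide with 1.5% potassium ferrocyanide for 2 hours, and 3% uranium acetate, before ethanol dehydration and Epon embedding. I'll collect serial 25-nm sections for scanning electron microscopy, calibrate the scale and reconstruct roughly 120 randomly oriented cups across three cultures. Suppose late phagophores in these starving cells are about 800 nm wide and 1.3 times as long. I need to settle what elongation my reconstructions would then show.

A cup 800 nm wide and 1.3 times as long measures about 1,040 nm along its axis. It will span roughly 32–42 sections, so the 240 nm difference between length and width is well resolved.

Could fixation change that ratio? Glutaraldehyde and dehydration can wrinkle membranes and alter the gap between them, probably by tens of nanometres. That would matter for fine rim curvature, but it is small against a micrometre-long cup. General shrinkage reduces both dimensions together, so 10% would give about 720 by 940 nm with the ratio unchanged. Erasing the elongation would require every cup to shorten by about 23% relative to its width, along its own axis, and I have no good reason to expect that in cups fixed within the surrounding cytoplasm. Any distortion along the cutting direction will mostly add scatter, because the cups are randomly oriented.

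The late-stage reconstructions should show a mean length-to-width ratio of about 1.3, or roughly 30% elongation, and that is the value to use in the model.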